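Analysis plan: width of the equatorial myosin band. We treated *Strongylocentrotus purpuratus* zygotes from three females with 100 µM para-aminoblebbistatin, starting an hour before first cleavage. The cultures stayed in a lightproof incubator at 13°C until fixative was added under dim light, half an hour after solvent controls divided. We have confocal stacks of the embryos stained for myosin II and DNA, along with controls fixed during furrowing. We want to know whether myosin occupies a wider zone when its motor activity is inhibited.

The treated embryos will be analyzed as continuously inhibited. That label would be doubtful if they had been brightly lit while alive, because 5–7 minutes of intense white fiber-optic light can restart constriction with this drug still present. These cultures went directly from a lightproof incubator into fixative. The confocal lasers reached them only after fixation, when contraction was impossible, so no exclusions or extra controls for illumination are needed.

We will code the files to conceal treatment and select embryos whose division axis lies close to the image plane. In each central section, we will trace myosin intensity along the cortex from pole to pole, subtract background, and measure the full width of the equatorial peak at half its height. The two sides will be averaged to give one value per embryo. Elongated or slightly indented embryos will be retained, since those shapes occur during arrest.

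For each female, we will subtract the mean control width from the mean treated width. We will report all three differences and their average, treating the female as the unit of replication.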